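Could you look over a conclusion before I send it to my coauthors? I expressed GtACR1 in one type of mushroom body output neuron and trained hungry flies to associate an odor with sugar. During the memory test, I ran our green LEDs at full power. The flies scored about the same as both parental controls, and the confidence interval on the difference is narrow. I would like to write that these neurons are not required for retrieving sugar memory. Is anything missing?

You still need to test dimmer light. A silencing phenotype can be present at a low dose and vanish at the highest, so your narrow interval describes full power only. More flies at that setting will not help.

1. Repeat the experiment at 1, 5, 20 and 100 percent, with both parental controls at every level. Illuminate only during retrieval, keep pulse timing fixed, and measure irradiance where the flies stand.
2. For each level, subtract the control mean from the experimental mean and give a confidence interval, correcting for multiple comparisons. Test the genotype-by-dose interaction before claiming that levels differ.
3. Check walking, because flies that cannot move properly give invalid choice scores.
4. Repeat any effective level in fresh flies, and extend the series if the effect lies only at one end.

Report all levels. A replicated deficit in dim light supports a contribution under those conditions. Reserve "not required" for negligible effects throughout, with inhibition verified. Evidence for vanishing phenotypes is limited, so your null may hold. For now, write, "No effect was detected at this irradiance, and a contribution remains possible."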